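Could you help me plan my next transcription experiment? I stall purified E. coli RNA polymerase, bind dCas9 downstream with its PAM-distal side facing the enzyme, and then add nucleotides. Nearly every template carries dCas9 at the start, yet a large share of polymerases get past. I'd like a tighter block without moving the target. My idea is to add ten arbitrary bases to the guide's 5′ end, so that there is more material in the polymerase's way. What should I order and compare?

Expect those ten bases to weaken the block. Polymerase rezips the DNA bubble and strips the guide from its 5′ end, and a loose tail probably helps that peeling begin. High starting occupancy cannot prevent eviction during the collision.

1. Order a guide with a six- or seven-nucleotide 5′ inverted repeat that can pair with the displaced DNA strand. This bridges the bubble, and you can expect read-through to fall from roughly four in ten to roughly one in ten.
2. Include the unmodified guide and a noncomplementary tail of the same length as the repeat. Evidence for the tail penalty is thin, so measure its size yourself.
3. Run a pilot, then replicate across chambers. Resolving 40% from 60% needs about 100 collisions per guide, and 40% from 50% about 390.
4. Fix chase time and GreB, which itself raises read-through.
5. Correct for templates missing either protein, inactive polymerase and spontaneous loss, measuring dCas9 loss for each guide.
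6. Confirm that the reversed orientation still blocks almost completely and that bulk run-off assays agree.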